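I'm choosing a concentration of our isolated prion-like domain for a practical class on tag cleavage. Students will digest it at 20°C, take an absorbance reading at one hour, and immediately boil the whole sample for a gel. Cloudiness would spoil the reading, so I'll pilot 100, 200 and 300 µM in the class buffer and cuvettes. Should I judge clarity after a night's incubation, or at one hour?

You would be accepting an early negative from a weakly interacting sample, and that often confuses a slow process with an impossible one. Some enzyme inhibitors, for instance, seem reversible after an hour's exposure but become permanent by twelve. Domains like yours can look clear for 10–12 hours after cleavage and then condense, probably because nucleation is slow. Anyone measuring a threshold therefore needs sealed samples, compared at 12 hours or later.

The delay only misleads, though, when the conclusion concerns what the protein will eventually do. Your samples might well form droplets overnight, but the students will have boiled theirs long before. You need to know only whether they are clear when the absorbance is read.

Judge the pilot at one hour, and use a concentration that is clear then and gives a reading within the instrument's range.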